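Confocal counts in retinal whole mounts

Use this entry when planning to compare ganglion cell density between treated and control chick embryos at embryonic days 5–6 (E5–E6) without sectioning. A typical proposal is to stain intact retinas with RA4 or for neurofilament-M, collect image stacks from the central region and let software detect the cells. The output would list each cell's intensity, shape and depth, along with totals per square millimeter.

1. Name any RA4 or neurofilament-M output "mixed neuronal precursors and young neurons." In this tissue, both markers transiently label cells bearing amacrine, horizontal, bipolar or photoreceptor markers. This step matters most, because a general change in neurogenesis would otherwise be read as a change in ganglion cell fate. By E6, RA4 also misses most ganglion cell bodies.

2. Do not assign identity with depth or shape filters. Amacrine and horizontal precursors migrate vitreally too, so even a perfect reconstruction leaves the classes mixed.

3. Match specimens by Hamburger–Hamilton stage, and place stacks at consistent distances and directions from the optic nerve head. Labeling spreads outward and changes fast. Central radial RA4 cells are present at stage 29 and gone at stage 31, both of which occur at E6.

4. Try Islet1 with Prox1 for the ganglion cell estimate. Start at 1:50 and 1:5,000 respectively, and confirm that staining reaches the full tissue depth. Have the software keep Islet1-positive nuclei without Prox1, which removes horizontal cells.

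5. At E6, or whenever treatment speeds development, add choline acetyltransferase and reject positive cells. The first cholinergic amacrine cells sit among ganglion cells and express Islet1 without Prox1. Their share is unknown and may be small. A Brn3a cross-check is an alternative, since they lack Brn3a.

6. Co-stain retinas from every group for Islet1 and AP2α, because the accuracy of the new count has not been established. AP2α reveals many amacrine and some horizontal cells. It misses the first cholinergic cells, so it cannot replace step 5.

7. If Islet1 and AP2α stay separate in every group, divide the retained count by the imaged area and compare embryos on that estimated ganglion cell density. If they overlap, include AP2α in the counting stain for all groups and exclude those cells before comparing.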